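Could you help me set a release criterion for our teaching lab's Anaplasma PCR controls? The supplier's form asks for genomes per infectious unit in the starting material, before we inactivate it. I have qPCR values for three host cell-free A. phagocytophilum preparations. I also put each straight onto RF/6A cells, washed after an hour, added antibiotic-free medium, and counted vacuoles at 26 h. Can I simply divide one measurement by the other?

Your ratio could come out around four times too high. Vacuoles start expelling bacteria near 18 h, so your denominator omits emptied vacuoles and includes some secondary ones. That error cannot reliably be corrected afterward.

Repeat both measurements on fresh preparations. Give the titration wells 105 µM chloramphenicol at 16 h to prevent release, and keep it there until fixation at 24 h. Then divide genomes/ml by infectious units/ml. Only one strain underlies this timing, so plate hourly supernatants from yours on fresh cells and dose two hours before release starts.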